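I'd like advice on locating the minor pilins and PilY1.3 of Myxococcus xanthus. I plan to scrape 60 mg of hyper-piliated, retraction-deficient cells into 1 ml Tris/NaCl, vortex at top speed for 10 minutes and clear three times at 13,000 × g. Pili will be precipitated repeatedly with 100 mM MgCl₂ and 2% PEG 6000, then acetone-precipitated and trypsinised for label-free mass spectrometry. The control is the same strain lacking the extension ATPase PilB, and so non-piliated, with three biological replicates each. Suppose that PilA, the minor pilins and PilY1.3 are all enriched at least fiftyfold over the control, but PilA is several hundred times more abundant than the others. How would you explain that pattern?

Your two measurements answer different questions. Enrichment tells you whether a protein's recovery depends on pilus extension, while abundance relative to PilA suggests how much of it each fibre carries.

The main alternative to consider is that ten minutes of vortexing releases assembly machines or envelope fragments, which contain minor pilins and PilY1 even without a pilus. Your control deals with this well. Cells lacking PilB still build the rest of the machine, including its priming complex, and still hold PilA in the inner membrane, so they should shed similar material. For debris to explain the result, piliated cells would have to release at least fifty times more of it. Pulling on fibres might dislodge a little extra, but the machine spans both membranes and is anchored to the peptidoglycan, so the exposed fibre is much more likely to break or pull free. You can confirm in the same dataset that PilQ, PilC and PilM, N, O and P are not comparably enriched.

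The ratio needs some latitude, because label-free intensities depend on protein size and peptide response, and PilY1.3 is much larger than a pilin. Those effects could shift the estimate severalfold, but are very unlikely to create a several-hundredfold excess over every one of the other proteins. With roughly a thousand PilA subunits per micrometre, a very large excess is what you would expect if the others occur once or a few times per fibre.

I would conclude that the minor pilins and PilY1.3 are real, low-copy components of the extended pilus, with PilA forming the shaft. The likeliest explanation is that they form a priming complex that is carried outwards as PilA is added beneath it, leaving it at the tip. The tip position is an inference from the stoichiometry and direction of assembly, and seeing it directly would take labelling of PilY1.3 on intact pili.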